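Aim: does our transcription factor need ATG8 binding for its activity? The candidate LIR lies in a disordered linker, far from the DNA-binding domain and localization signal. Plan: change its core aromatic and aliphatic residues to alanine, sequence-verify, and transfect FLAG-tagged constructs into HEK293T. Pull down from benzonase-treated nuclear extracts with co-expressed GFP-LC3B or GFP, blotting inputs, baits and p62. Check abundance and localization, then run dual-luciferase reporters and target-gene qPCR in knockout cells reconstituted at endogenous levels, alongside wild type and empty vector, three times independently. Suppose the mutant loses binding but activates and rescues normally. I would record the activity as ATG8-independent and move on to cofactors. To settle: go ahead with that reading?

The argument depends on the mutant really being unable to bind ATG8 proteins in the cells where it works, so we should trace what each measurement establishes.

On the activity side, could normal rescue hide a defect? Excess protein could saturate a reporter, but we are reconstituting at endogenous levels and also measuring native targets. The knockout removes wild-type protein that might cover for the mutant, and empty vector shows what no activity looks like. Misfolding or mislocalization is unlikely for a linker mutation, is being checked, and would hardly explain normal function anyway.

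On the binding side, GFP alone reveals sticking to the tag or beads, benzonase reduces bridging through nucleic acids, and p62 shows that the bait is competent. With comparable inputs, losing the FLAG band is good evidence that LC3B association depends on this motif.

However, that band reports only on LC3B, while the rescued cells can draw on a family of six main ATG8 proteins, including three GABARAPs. Could the mutated motif still hold some of them? We have removed two anchoring side chains but left the flanking residues, which can add affinity to different degrees for different paralogs. LC3B binding might vanish while a relative binds well enough to sustain transcription. We would then see precisely the proposed result from a factor that needs both ATG8 and this LIR.

I would not record independence yet. We should also make a deletion of roughly ten linker residues, spanning the core and its C-terminal flank, and test both mutants beside wild type against all six paralogs before the planned activity assays. If a mutant loses binding across the family and still rescues, we can move on to cofactors. If activity falls only when the remaining binding goes, ATG8 dependence becomes the leading explanation.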